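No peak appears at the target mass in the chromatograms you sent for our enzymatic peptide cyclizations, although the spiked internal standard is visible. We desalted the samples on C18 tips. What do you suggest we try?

My first suspect is loss on the C18 tips, so I'd run some reaction without desalting. Cyclic peptides can be hydrophobic enough to stay on the resin or precipitate before loading. Add an equal volume of methanol or acetonitrile, spin for 10 minutes and inject 1 to 2 µL, diverting the early salts to waste and running up to 95% acetonitrile.

I can't see the chromatograms here, and the standard only tells you so much. If added after desalting, it shows that the LC-MS worked. If added before, it makes general tip failure unlikely, but your product could still be lost selectively. If bypassing the tips restores the peak, leave them out or elute with 70 to 80% acetonitrile containing 0.1% formic acid. Rinse the original tubes with methanol too, since product may be on the walls.

The next possibility is that cyclization failed or stalled. Search the existing data for precursor and intermediates, and compare with a no-enzyme control. Plenty of unchanged precursor points to the reaction, so test a known substrate with fresh enzyme and cofactors. Try 20 to 50 µM substrate and 1 to 5 µM enzyme, sampling at zero, one hour and overnight. If precursor is missing even from the control, suspect solubility or recovery.

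You may also be extracting the wrong mass, which you can check before using any sample. Look for doubly and triply charged ions and sodium adducts, and confirm that the calculation accounts for any leader or follower removed. Finding that released fragment shows that the enzyme acted. For a head-to-tail cyclization, a peak 18.01 Da above the target suggests hydrolysis, in which case screen pH around the enzyme's reported optimum.

If there is still nothing, scale up fivefold, extract with butanol and analyze both phases and a methanol wash of any pellet. Spiking authentic product or a close analogue into blank reactions before and after workup will measure your losses.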